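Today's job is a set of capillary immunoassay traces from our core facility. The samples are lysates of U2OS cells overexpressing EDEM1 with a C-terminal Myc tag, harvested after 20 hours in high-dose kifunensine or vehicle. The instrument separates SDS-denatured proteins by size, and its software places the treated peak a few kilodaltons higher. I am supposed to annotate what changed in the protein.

A capillary cannot tell extra sugar from extra peptide any better than a gel can. EDEM1 sheds its signal sequence slowly, and keeping it would add about 2–4 kDa, much like untrimmed mannose. After long treatment, overexpressed EDEM1 can stay shifted even when deglycosylated. I will therefore run both denatured lysates together, with and without complete PNGase F digestion. If the digested peaks coincide, I will credit N-glycans. Otherwise, glycans account for only about as much separation as digestion removed, and I will list signal retention as an unproven explanation for the rest.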